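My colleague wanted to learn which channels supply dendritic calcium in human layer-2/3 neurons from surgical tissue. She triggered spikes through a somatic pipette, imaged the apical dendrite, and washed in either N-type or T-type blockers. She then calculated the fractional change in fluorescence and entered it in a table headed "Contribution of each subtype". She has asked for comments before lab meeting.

Record the spike at the imaged spot under each blocker before calling these contributions, because altered spikes change influx through unblocked channels. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 diminishes the spike, undermining T-type estimates, whereas N-type block lengthens it through reduced BK potassium channel opening and elevates calcium. Findings conflict and human evidence is sparse, so check even the direction here. If calcium increases or spikes broaden early, repeat after blocking BK with 1 μM iberiotoxin, taking 1 − both/iberiotoxin. If spikes shrink, mark that contribution as unresolved.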